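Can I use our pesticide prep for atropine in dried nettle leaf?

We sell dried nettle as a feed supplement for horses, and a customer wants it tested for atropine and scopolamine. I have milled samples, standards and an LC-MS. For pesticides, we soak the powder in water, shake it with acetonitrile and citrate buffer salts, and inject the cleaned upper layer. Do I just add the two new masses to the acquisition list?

Best answer: Change the extraction too. Start by shaking 2.5 g of dry powder in 20 mL of acetonitrile alone for 30 minutes, then add salts. At citrate pH, both alkaloids are over 99% protonated, so soaking can markedly lower your signal, probably by leaving them in the aqueous layer you discard.

The evidence is limited and comes from spiked tea, so extract spiked nettle both ways with equal acetonitrile volumes. Compare raw peak areas, since internal standard correction hides losses. Keep the soak only if that comparison supports it.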